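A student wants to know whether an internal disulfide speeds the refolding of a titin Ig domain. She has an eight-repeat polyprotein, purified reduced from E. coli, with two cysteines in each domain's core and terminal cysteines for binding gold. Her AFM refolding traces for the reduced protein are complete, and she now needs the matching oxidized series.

**Will peroxide alone provide that sample?**

Probably not. Buried pairs can remain largely reduced for days, so she would mostly remeasure reduced domains.

**What should she do?**

She should incubate protein, free of chelators and reductants, overnight with 1 mM CuCl₂ plus 0.3% H₂O₂, at room temperature if cold proves insufficient. Then 20 mM TCEP for 30–60 minutes on ice frees the anchoring thiols while sparing buried bonds. Gel filtration follows.

**When can she compare refolding?**

Few constructs support this recipe, so she must first confirm that most unfolding steps have shortened.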